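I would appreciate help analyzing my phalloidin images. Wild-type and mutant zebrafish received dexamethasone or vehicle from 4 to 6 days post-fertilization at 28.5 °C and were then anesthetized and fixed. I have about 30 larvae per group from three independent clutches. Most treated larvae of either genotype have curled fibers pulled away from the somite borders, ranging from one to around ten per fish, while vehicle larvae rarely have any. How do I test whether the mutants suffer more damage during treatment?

You can answer this with the images you have. Steroid-treated larvae sometimes score almost uniformly zero, probably because they swim too little to detach weakened fibers, and then a period of heat before fixation is needed to expose differences. Your treated fish already show a useful spread of damage at normal temperature, including the wild types. Go ahead with an ordinary blinded comparison.

1. Ask a colleague to replace the filenames with random codes and keep the key to genotype, treatment, and clutch. This matters especially because you have already looked through the images.

2. Define the region before scoring. Use the same somites, side, and imaging depth in every larva, and exclude crushed or poorly stained specimens while they are still coded.

3. Count a fiber as detached when it has recoiled from a somite boundary and left a gap. Follow it through the stack so that you count it once. Have a second person score a subset to check agreement.

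4. Record one total per larva, since fibers within an animal are not independent observations. Assign each animal to a class of 0, 1–6, or 7 or more, and commit to those boundaries before decoding.

5. Tabulate genotype against class for the treated larvae. Apply a chi-square test, or Fisher's exact test if expected counts fall below about five.

6. Tabulate the vehicle groups in the same way. If both remain nearly intact on formal scoring, baseline damage is unlikely to explain a difference between the treated groups.

7. Plot the class proportions for each clutch to see whether the direction is consistent. If clutches differ substantially, use ordinal regression with clutch included as a factor.

Report group sizes, exclusions, and deaths with the proportions, because selective loss of badly affected mutants would shrink the apparent difference. You can describe the outcome as spontaneous fiber detachment during dexamethasone treatment.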